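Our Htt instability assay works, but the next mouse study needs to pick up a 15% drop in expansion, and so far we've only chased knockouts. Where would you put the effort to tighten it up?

I'd put it into the mouse study design, since variation between animals usually exceeds that between PCRs. Check by re-extracting and rerunning six old samples, then power from your control variance. If the SD is 12% of mean expansion, a 15% drop needs about 11 or 12 mice per group for 80% power, while 20% needs about 29.

Match ages, balance sex and litter, and keep inherited CAG length within a few repeats, including it as a covariate. Add a baseline group so you measure expansion gained during treatment, and treat for as long as practical.

At the bench, standardise dissection, DNA input and peak heights, and average triplicates with groups mixed across plates. Beforehand, check that you can distinguish control DNA from an 85:15 mix with CAG-matched, unexpanded DNA.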